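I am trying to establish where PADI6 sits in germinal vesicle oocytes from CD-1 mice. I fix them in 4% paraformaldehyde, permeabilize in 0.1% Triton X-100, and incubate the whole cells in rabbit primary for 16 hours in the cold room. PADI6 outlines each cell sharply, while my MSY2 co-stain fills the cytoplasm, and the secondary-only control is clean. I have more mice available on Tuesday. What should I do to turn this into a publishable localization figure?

Use Tuesday to collect and stain in a single day, with the primary cut to one hour at room temperature. Sixteen hours can leave PADI6 in a spurious outline after paraformaldehyde fixation. Your controls would miss this, because MSY2 is much less susceptible and omitting the primary only tests background.

Keep fixation to 30 minutes, wash, and use 0.5% Triton X-100 for another 30. Rinse three times, five minutes each, in PBS containing 1% BSA and 0.5% normal serum. Add the primary at once, since overnight blocking can produce the same outline. Finish with washes, an hour of room-temperature secondary, more washes, and mounting.

Not every lab sees this effect, and it rests on few observations, so reserve some cells in buffer for identical staining on Wednesday. For both sets, take unsaturated equatorial images, mask the nucleus, and divide the cortical mean by the interior mean. A value near one on Tuesday that climbs on Wednesday identifies the artifact. Publish cortical enrichment only if sections show it too.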